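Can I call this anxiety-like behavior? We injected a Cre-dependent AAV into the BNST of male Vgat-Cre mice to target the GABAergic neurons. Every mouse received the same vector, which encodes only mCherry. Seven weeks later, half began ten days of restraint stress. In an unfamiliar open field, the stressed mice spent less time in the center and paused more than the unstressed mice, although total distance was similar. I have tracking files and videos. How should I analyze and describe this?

Yes, the usual interpretation fits. Pausing weeks after a BNST injection needs a different approach when the injection has killed the inhibitory neurons. Chronic loss of those cells, there or in the central amygdala, can make mice epileptic within one to two months, and new surroundings appear to provoke seizures. Immobility might then be a seizure or its aftermath, and you would need video-EEG during the test to interpret it.

Your vector carries only mCherry, so it labels the neurons and leaves them in place. Both groups received it, and what differs between them is restraint.

Go ahead with the mouse as your unit of analysis. Check the tracking blind to group, and use the same center zone and immobility threshold throughout. Compare center time with Welch's t-test, or a mixed model including cage if the mice were group housed, and report the difference with its confidence interval. Show pausing and total distance alongside it. Similar distance argues against a gross motor problem, so you can describe the center avoidance as increased anxiety-like behavior after stress.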